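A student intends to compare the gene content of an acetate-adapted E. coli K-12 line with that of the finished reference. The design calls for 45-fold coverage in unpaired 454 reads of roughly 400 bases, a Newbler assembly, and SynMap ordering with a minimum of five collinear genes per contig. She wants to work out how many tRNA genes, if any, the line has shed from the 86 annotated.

Follow a gene from chromosome to final count. It must be assembled into a contig, that contig must be placed, and a predictor must recognise the gene. Failure at any stage looks like deletion.

Give each stage a number by applying one predictor with fixed settings throughout. Let R be its count on the reference, C on all contigs, and S on the ordered sequence. Then:

86 − S = (86 − R) + (R − C) + (C − S).

The first term is disagreement over prediction. The second is assembly loss plus any true deletion. The third is ordering loss.

Even with no deletions, S is about 46 in this pipeline, and stays there from 10-fold to about 50-fold. Nearly all the deficit maps to contig breaks in tandem tRNA clusters and rRNA operons, presumably because the reads cannot reach across them.

Since the second term mixes artefact with biology, totals cannot finish the job. She should align the draft to the reference, score every locus, and search the raw reads for each missing gene, beginning with isolated ones away from breaks, before reporting any as lost.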